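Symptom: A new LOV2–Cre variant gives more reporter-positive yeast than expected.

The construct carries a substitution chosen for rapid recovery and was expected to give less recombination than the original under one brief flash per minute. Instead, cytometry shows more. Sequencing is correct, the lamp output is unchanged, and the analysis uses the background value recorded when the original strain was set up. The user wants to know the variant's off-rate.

Measure the variant's own dark conversion before estimating any rate. Substitutions that hasten or delay recovery often leave the enzyme partly uncaged, and permanent excisions accumulate from transformation onward. Subtracting the original strain's background credits those events to light.

1. Transform parent and variant afresh, shield them from light, and match their growth times and temperature.
2. Split each into dark, pulsed and prolonged-light samples. The last supplies the ceiling.
3. List the dark fraction alongside induction, which is (light − dark)/(ceiling − dark).
4. If dark conversion is high or induction is absent, replace the variant and screen several alternatives. A kinetic model without a dark term cannot give a leaky enzyme's off-rate.
5. If it passes, test 10- and 60-second cycles at 10–50% illumination. Real acceleration makes it trail the parent across long gaps and draw level across short ones. Expect a much smaller change than the isolated domain suggests.

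Leak is documented mainly for one fusion, and findings elsewhere are inconsistent. Confirm the diagnosis in three independent cultures, and include a foil-wrapped parent to reveal stray light.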